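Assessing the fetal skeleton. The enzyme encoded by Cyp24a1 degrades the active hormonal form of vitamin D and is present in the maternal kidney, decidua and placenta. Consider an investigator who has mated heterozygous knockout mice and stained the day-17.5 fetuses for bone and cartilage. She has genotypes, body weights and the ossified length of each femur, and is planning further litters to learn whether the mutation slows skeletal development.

She should run wild-type × wild-type matings alongside the new intercrosses, using colony breeders of similar age and parity. A carrier mother or mutant neighbors might delay even wild-type fetuses, and sibling comparisons would cancel that delay.

Keeping the two wild-type groups separate, she should estimate null minus wild-type sibling, then wild-type sibling minus wild type from wild-type parents, with dams as replicates between crosses. The first difference measures fetal genotype, the second measures the shared effect, and their sum is the total. Evidence for this design rests on Dio3, so the second difference tests its relevance here.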